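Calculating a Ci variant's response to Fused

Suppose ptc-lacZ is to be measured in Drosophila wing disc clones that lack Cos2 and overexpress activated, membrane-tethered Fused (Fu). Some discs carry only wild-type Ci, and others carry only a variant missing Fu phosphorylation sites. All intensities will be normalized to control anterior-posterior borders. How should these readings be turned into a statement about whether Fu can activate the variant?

Calculate each allele's response against its own baseline, both with and without Cos2.

A reading F equals baseline B plus the Fu-induced change, so the response is F − B. Cos2 removal can alter both terms. Subtraction removes B, but the remainder can still be zero or negative for a responsive variant while wild type rises. It therefore cannot substitute for F − B measured with Cos2 present.

For normal signalling, calculate border activity with functional Fu minus border activity with kinase-inactive Fu. If only wild type rises without Cos2, judge the variant by these two Cos2-containing differences.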